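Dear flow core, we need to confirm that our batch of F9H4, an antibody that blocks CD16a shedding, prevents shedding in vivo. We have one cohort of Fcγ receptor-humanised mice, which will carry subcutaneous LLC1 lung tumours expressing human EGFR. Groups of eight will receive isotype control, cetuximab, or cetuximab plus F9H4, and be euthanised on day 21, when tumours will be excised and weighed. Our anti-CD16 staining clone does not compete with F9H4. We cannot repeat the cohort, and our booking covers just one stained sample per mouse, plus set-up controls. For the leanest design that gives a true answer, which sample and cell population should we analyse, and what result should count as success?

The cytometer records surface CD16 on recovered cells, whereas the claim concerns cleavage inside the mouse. The samples are taken on day 21, so surface staining will reflect prolonged synthesis and internalisation as well as cleavage. The question is therefore where cleavage dominates that balance. The tumour offers coated targets, but also sustained receptor engagement and suppressive cytokines, either of which could lower CD16a despite a working blocker. Blood needs no dissociation, although it is not obvious that cetuximab would provoke shedding there.

Only experimental results resolve the choice. Cetuximab does tend to lower CD16a on circulating NK cells, though not on monocytes, and F9H4 prevents that loss. Within tumours, NK cells and macrophages can show less CD16a under the effective combination. The cause is unsettled and the evidence limited. Comparing the cetuximab and isotype groups checks for the blood response without an extra stain.

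Stain one blood sample per mouse and analyse live CD45-positive, CD3-negative, NK1.1-positive cells, gated independently of CD16. Count success as reduced CD16a with cetuximab alone and significantly higher levels, approaching isotype, with F9H4 added. Set positivity with a fluorescence-minus-one control. Without the initial reduction, the batch cannot be judged.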